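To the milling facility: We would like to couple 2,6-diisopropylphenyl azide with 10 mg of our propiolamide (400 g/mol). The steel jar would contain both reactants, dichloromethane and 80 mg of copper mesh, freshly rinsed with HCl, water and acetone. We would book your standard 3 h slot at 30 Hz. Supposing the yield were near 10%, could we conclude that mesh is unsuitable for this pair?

Most people would blame dirty copper, but your fresh rinse makes that unlikely.

My concern is that a crowded substrate would get a single examination, at a time chosen for routine jobs. Until enough time has passed, something slow is indistinguishable from something incapable. Nematodes lacking two brakes on sensory signalling seem indifferent to bitter quinine half an hour after leaving food, yet later prove hypersensitive, possibly because their excess signalling takes longer to subside.

Your hindered azide would be in the position of those worms, with our booking slot as the premature test. You could conclude only that this mixture gives little in 3 h. Rejecting mesh might cost you a good route.

There is also a chemical point that timing would never suggest. Although copper metal must be oxidized to become active, the reductant sodium ascorbate can help, roughly tripling early yields with a bulky pair. The reason is unsettled, and the evidence covers very few compounds.

Please book a full day for two jars, one with 5 mg of ascorbate (one equivalent) and one without, each with 1.5 equivalents of azide. Confirm that it tolerates heat and impact and contains no sodium azide. We will look for etching of the mesh, measure conversion by NMR with an internal standard at 3, 6 and 8 h, and keep milling while it climbs.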